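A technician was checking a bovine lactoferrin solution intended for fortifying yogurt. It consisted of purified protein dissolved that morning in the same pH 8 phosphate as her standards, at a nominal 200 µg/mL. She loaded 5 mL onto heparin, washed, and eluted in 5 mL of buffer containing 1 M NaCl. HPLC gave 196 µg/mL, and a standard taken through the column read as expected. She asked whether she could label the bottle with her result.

Yes, she can label it 196 µg/mL. The loaded and eluted volumes were equal, so no dilution factor applies. The usual calibration requirement still holds, with r² of at least 0.995 across 10–250 µg/mL.

This assay can read low when lactoferrin has to be recovered from food, where other components may retain it and calcium can interfere with heparin binding. Poor spike recovery there would justify a pH 6.0 buffer with urea, salt, EDTA and Tween 20. Her bottle, however, holds only purified protein in the standards' own buffer. There is no food to release it from, and the processed standard shows that capture works in that liquid. Additives and repeated extraction would have nothing to fix.

She should record the value as heparin-binding lactoferrin and carry on with the fortification. If she later assays the yogurt itself, she should check a spike in that product, because recoveries from dairy foods are not consistent from one laboratory to another.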